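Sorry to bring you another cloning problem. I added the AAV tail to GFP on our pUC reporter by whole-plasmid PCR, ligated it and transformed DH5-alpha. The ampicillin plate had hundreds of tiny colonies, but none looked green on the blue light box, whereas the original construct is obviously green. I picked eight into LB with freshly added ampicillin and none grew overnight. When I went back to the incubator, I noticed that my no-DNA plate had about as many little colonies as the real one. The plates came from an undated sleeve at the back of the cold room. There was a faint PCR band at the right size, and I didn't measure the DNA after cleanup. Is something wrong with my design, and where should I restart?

Your plates almost certainly aren't selecting, and nothing here points to a design problem. Similar growth on the no-DNA plate, followed by no growth in fresh ampicillin, means those colonies were most likely untransformed cells on old or antibiotic-free agar. You may also have had few real transformants, given the faint band, so I'd restart with new plates and better DNA.

1. Pour LB plates with 100 µg/mL carbenicillin or ampicillin, added once the agar cools to about 55°C, and date them. If you have ligation left, transform it right away.

2. Check that the tail is in frame, comes before the stop codon, and ends with a stop. For blunt ligation, you need phosphorylated primers or a kinase step, since ordinary primers have no 5' phosphate.

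3. Repeat the PCR with a proofreading, blunt-end polymerase, 1 to 10 ng of template and 25 cycles. Calculate the annealing temperature from only the template-binding parts of the primers, and run a gradient if the band stays faint.

4. Digest with DpnI for an hour at 37°C, clean up and measure the DNA. Treat about 50 ng with T4 polynucleotide kinase in fresh ligase buffer for 30 minutes at 37°C, then add ligase for one to two hours at room temperature.

5. Transform 2 to 5 µL into 50 µL of cells, alongside no DNA and 0.1 to 1 ng of the original plasmid.

The no-DNA plate should be empty and the original should give plenty of green colonies. Growth without DNA on fresh plates suggests bad antibiotic or contaminated cells, while few colonies with the original suggests poor competence. If only the ligation fails, replace the kinase and ligase, or switch to overlapping primers and Gibson assembly.

Don't pick by brightness next time. AAV speeds GFP degradation, so correct clones may look faint or even dark, and the brightest are often leftover template or broken tags. Sequence four to six, including the junction.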